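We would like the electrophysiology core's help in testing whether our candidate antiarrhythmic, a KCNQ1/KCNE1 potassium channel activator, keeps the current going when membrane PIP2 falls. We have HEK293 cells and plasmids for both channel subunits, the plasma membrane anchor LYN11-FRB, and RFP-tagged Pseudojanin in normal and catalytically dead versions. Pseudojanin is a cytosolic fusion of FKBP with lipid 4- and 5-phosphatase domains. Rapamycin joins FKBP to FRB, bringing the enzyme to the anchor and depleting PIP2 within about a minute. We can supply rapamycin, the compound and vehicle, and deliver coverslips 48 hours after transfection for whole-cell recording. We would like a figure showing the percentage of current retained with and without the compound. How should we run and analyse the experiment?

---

The natural measure is current after rapamycin divided by current just before it. That is interpretable only if the starting currents represent comparable states.

Rapamycin or solvent might affect the channel directly, and whole-cell dialysis causes rundown. Both also occur with dead Pseudojanin, so identically timed recordings account for them. Expression burden is likewise shared.

Catalytic activity before recording is not shared. Active Pseudojanin spends up to two days in the cytosol, where diffusion can bring it to the membrane without rapamycin. Recruitment concentrates an enzyme that is already working. Those cells may therefore start with less PIP2 and a smaller, harder-to-open current. Results on this effect differ between labs and its size is uncertain, but it could distort the answer. A compound that rescues depleted channels would do part of its work before rapamycin, and dividing by that enlarged current would erase the benefit. Selecting cells with healthy currents could also favour those with little enzyme. A percentage plot would conceal both problems.

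The compound should also enlarge current at normal PIP2, so more remaining current need not mean reduced PIP2 dependence. Separating these readings requires baselines from before and after its addition.

The core should therefore record four interleaved groups, active or dead enzyme with compound or vehicle, all expressing both subunits and the anchor. Cells should be chosen by comparable RFP brightness, regardless of current size. Using fixed depolarizing steps and ordinary series resistance compensation, tail currents should be followed through a drug-free baseline, equilibration with compound or vehicle, and several minutes of added rapamycin.

On the first coverslips, drug-free current density and activation voltage should be compared between active and dead enzyme. If active cells are already suppressed, Pseudojanin DNA should be reduced until baselines are similar while rapamycin still causes clear inhibition.

The final figure should show percentage retained after rapamycin, judged against the matching dead-enzyme group, beside absolute current density at all three stages. Greater retention would support protection from depletion, while higher final density with unchanged retention would indicate compensation by general activation.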